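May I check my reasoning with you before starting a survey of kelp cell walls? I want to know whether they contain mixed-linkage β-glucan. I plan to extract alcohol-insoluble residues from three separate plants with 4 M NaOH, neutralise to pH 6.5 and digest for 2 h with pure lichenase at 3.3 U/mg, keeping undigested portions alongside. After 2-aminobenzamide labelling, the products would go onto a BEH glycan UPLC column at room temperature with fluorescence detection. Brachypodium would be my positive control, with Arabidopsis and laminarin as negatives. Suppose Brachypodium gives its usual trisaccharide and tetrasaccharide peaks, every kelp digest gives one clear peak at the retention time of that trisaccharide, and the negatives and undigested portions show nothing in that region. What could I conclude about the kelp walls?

I'll start with what the alkali does besides extracting. It can peel glucans from their reducing ends, and neutralising it leaves a lot of salt, which could slow lichenase or impair labelling. Neutralisation might also let some poorly soluble glucan precipitate. Those effects would mainly reduce yield. Any fragments made chemically would appear in the undigested portions too, and the Brachypodium result shows that digestion and labelling work after this treatment.

Next I wonder whether the enzyme could release a trisaccharide from something else, since kelp contains laminarin and cellulose. Lichenase cuts a (1→4) bond next to a 3-substituted glucose, so it needs mixed linkages. A contaminating activity would have to produce one clean peak from kelp while leaving both laminarin and Arabidopsis blank, which is unlikely with pure enzyme. Sugars in the enzyme preparation would also appear in those digests.

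The label and column impose a narrower limit. The 2-aminobenzamide tags reducing sugars generally, and the column separates largely by size and polarity, so another trisaccharide could coelute. However, it would also have to be released specifically by lichenase in all three plants. Could the tetrasaccharide have been selectively lost? Each product carries one fluorophore, and the Brachypodium tetrasaccharide survives the same cleanup and run, so I doubt it. Its absence more probably reflects the polymer's structure, although a small amount could lie below detection.

I would conclude that the kelp walls contain alkali-extractable (1→3),(1→4)-β-glucan, and that its digestible portion consists almost entirely of cellotriosyl units joined by single (1→3) links. That is a more regular structure than the grass polymer, with its mixture of three- and four-residue units. The experiment would not establish total abundance, and tandem mass spectrometry against an authentic G4G3G standard would confirm the peak's linkages, but the reasoning is sound.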